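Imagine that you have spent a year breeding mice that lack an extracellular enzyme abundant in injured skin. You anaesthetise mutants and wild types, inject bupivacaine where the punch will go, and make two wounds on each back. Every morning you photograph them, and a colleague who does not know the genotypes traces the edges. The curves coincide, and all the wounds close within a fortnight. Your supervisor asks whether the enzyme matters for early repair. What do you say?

You say that you don't know yet. It is tempting to answer no, since both groups were treated alike. But suppose the enzyme gives normal mice a fast start, and the injection takes that start away. The mutants have less to lose, so the curves meet. Bupivacaine can do this, with effects lasting days beyond the nerve block. The wounds can still finish on time, so nothing looks wrong, and adding mice cannot remove the bias. Dampened inflammatory cytokines are one untested explanation, so a gene needn't involve nerves to be at risk.

The essential move is to repeat the comparison without the drug. Within each genotype, assign mice at random to bupivacaine or saline, and run them side by side. They all still need pain relief, so choose a common alternative with your veterinarian, remembering that systemic drugs may affect repair as well.

Next, turn every area into a fraction of its day 0 value. Add each day's fraction to the next day's, halve the sum, and total those values. That is your area under the curve, and larger means slower. Examine days 0–5 on their own, with one averaged value per mouse.

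Now take mutant minus wild type in the saline animals, and subtract the same difference in the drug animals. Put a confidence interval on that interaction, having chosen your numbers for it from pilot variance. Did bupivacaine slow the wild types while shrinking the gap? Then you have evidence of masking.

Confirm any deficit by putting enzyme on one wound and vehicle on its partner. Measure expression in your strain, and try another background before making broad claims.

The evidence here is limited and differs among labs, so your saline arms must decide. Until they do, report no detectable difference under local bupivacaine, possible masking, and an unresolved role for the enzyme.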